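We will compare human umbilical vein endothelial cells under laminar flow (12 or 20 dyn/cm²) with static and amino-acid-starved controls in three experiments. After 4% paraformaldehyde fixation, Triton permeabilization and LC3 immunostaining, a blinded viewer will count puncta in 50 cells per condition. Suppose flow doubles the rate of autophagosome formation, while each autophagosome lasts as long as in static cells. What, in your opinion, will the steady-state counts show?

Let's draw a pool of autophagosomes with one arrow in and one arrow out. At steady state, the number in the pool equals the formation rate multiplied by the mean lifetime. If we make an illustrative 30 per hour and each lasts ten minutes, we see five. At 60 per hour with the same lifetime, we see ten.

We might worry that a snapshot cannot distinguish faster formation from blocked clearance, since doubling the lifetime would also give ten. But here we have stipulated that the lifetime is unchanged, so a clearance block contributes nothing. It would matter only when working backwards from real counts to a mechanism, where a matched lysosomal inhibitor comparison would help.

Next, does the counting method suit these cells? LC3 puncta scoring grew up largely in cultured, adherent mammalian cells. It relies on thin cytoplasm, antibody access and spots sparse enough to resolve against the diffuse LC3 signal. HUVECs are flat, adherent and readily permeabilized, so they meet those requirements well. Flow elongates and aligns them, but to erase a doubling, that shape change would have to hide or merge about half the puncta. That is unlikely at ordinary densities if we count through whole cells. A constant background of nonspecific spots could compress the ratio somewhat, but it would not reverse it, and the starved cells will show whether we can resolve an increase.

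So we should see about twice as many LC3 puncta per cell under flow as in static culture. If the doubling applies at both 12 and 20 dyn/cm², the two flow groups should look similar. Starved cells should also exceed the static controls, although the supposition doesn't tell us how they will rank against flow.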